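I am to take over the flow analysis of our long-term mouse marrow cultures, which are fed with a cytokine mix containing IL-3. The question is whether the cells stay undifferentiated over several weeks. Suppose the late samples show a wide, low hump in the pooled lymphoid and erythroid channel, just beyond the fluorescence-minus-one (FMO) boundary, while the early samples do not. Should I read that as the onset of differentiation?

I can't conclude that yet. Mast cells accumulate in cultures like these and can bind antibodies nonspecifically, giving just such a hump. My FMO contains none of the pooled antibodies, so it tells me about autofluorescence and spillover but nothing about their binding.

I need a tube handled exactly like the full stain, with the pool swapped for controls matched in isotype, fluorochrome and concentration. Everything else stays in. I also want FcεR1α in its own channel, alongside CD11b/Gr-1, so I can count lineage-negative mast cells separately from the other lineage-negative cells.

If the isotype tube stains above the FMO, my boundary goes above its dim population. I'll then make sure that positives in fresh marrow still clear it, because I could lose faint real staining, and isotypes aren't always as sticky as the antibodies they replace. If the controls agree, the FMO boundary stands.

My rule will be that a hump which also appears with isotypes is no evidence of differentiation. I'll count only what exceeds it.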